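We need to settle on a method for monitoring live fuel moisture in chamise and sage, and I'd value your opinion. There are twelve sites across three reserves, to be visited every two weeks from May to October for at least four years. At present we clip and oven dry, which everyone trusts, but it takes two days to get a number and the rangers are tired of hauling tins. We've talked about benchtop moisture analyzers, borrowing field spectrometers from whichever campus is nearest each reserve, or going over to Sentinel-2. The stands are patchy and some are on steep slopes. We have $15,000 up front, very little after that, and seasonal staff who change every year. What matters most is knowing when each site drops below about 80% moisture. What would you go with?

I'd keep clipping and buy three benchtop moisture analyzers, one per reserve. At roughly $2,000 to $3,500 each, they give same day results, cost little to run and are easy to teach. Keep the remainder for repairs and check weights.

Swap the tins for light, airtight bottles, and sample the same marked shrubs at the same early afternoon hour, keeping species separate. Start with three subsamples of 3 to 5 g at about 105 °C, allowing 15 to 30 minutes each. Stagger visits, since four sites can fill a day. Lock the display to dry weight basis, because your 80% threshold reads as 44% on a wet basis.

Run oven duplicates through the first season to establish a correction for each species. After that, use the oven for spot checks and readings between about 75 and 85%. If staffing allows, sample weekly once a site falls below 100%, since visit spacing limits how well you can date the crossing.

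Borrowed spectrometers would be hard to keep calibrated across instruments and changing staff. Sentinel-2 is a useful free supplement for larger, uniform stands, but patchiness and slope shadows make it unreliable for your threshold. If next morning results would do, lighter containers and overnight drying, checked for constant weight, are the cheapest alternative.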